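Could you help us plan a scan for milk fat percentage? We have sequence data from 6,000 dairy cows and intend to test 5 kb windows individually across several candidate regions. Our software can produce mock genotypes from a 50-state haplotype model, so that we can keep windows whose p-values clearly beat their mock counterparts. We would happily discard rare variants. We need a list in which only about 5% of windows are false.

Make the mock genotypes by sequential regression, and validate them together with your window test. Your software's hidden Markov knockoffs can let too many false windows through under marginal testing, and discarding rare variants does not prevent this.

First cluster tightly linked variants. Predict each dosage in turn from correlated neighbors outside its cluster and any knockoffs those neighbors already have, then add permuted residuals to the predictions. Produce five sets jointly.

Score all versions as −log10(p), accounting identically for ancestry components and relatedness. Each window's margin is its best score minus the median of the others. With R real winners and K knockoff winners at margins of t or more, select the real winners at the smallest t where (1 + K)/(5 × max(1, R)) ≤ 0.05.

Support for this generator comes from limited simulations, and cattle have long-range linkage, so check it in your herd. Plant realistic causal effects in hundreds of simulated traits, run everything, and average the share of selected windows lacking a causal variant, counting empty lists as zero. Claim 5% only if that average supports it.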